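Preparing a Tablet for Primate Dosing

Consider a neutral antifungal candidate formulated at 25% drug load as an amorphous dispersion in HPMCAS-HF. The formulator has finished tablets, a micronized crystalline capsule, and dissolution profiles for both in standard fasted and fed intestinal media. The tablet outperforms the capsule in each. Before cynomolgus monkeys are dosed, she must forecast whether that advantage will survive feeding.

The forecast depends chiefly on what happens below the standard fed pH of 5.8. Intestinal pH in fed cynomolgus monkeys is reported to be about 5–6, and HPMCAS-HF is almost insoluble toward the lower limit. Drug held in a wet, undissolved matrix has time to crystallize, so a favorable profile at 5.8 can conceal failure only a few tenths of a unit away.

Begin by preparing FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, with its composition otherwise unchanged. Include FaSSIF for the fasted state. Measure crystalline solubility, Cs, in every medium.

Test the tablet and the crystalline capsule separately in each medium, in triplicate, loading at least about twice Cs. Continue for about five hours at 75 rpm, since 150 rpm can conceal gelling and slow disintegration. Convert dissolved concentration, C, to the saturation ratio S = C/Cs.

In another run, place tablets in gastric medium before intestinal medium. A fed stomach can take five hours to empty, and one hour may suffice for crystallization. Examine the remaining solids by powder X-ray diffraction or microscopy to tell delayed release from crystal formation.

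Interpret all the profiles together. When S remains near or below 1 at pH 5.0–5.5 and the capsule is insensitive to pH, report that food may reduce AUC and Cmax and make Tmax much later and more variable. Crystalline residue reinforces this conclusion, because higher pH downstream cannot be trusted to restore the amorphous advantage. Supersaturation in all four fed media lowers the risk.

Finally, check the forecast in a fed/fasted crossover of both products, sampling to 48 hours with points between 8 and 24 hours. A delay far exceeding the capsule's implicates the formulation. The screen rests on limited evidence and an unconfirmed mechanism, so it cannot size the effect. It may not apply to slow crystallizers, neutral polymers or grades that dissolve at lower pH.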